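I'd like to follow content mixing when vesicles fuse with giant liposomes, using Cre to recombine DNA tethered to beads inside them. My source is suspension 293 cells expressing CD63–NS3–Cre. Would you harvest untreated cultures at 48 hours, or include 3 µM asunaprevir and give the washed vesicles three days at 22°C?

Your second option saves an essential reaction for the finished particles. That is a gamble with any self-processing protein, since activity during production is no assurance of activity after purification.

For this fusion the gamble fails. Cre made under asunaprevir stays almost entirely on CD63, and three days at either 22 or 37°C makes no appreciable difference. The reason is unknown. Your Cre would remain on the membrane, away from the beads, so successful fusion could read as no mixing.

Use the untreated cultures. Cutting appears slow enough without the drug for some Cre to be carried into vesicles and then released. Isolate them at 4°C and use them fresh or store them at −80°C. Blot each batch and match your inputs by free Cre, treating that amount as fixed at isolation.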